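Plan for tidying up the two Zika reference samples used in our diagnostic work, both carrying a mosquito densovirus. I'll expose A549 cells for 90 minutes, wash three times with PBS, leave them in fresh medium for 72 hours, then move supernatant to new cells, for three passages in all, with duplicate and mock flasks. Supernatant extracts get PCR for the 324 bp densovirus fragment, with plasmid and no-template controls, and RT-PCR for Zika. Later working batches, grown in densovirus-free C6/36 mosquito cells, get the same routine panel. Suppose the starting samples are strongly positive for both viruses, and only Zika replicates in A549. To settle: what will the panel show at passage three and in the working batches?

Let's follow a densovirus particle into the flask. For 90 minutes it drifts over cells in which it cannot multiply, while Zika enters and begins replicating. Most likely it leaves with the inoculum or one of the three washes. If it sticks or is engulfed, its tough capsid may well survive the next 72 hours, but it makes no copies. To reach the next flask it must return to the medium and land in the portion we transfer, and then it faces the washes again. Zika, meanwhile, replenishes itself every round.

Could a few particles slip below PCR detection and revive in C6/36 cells? One infectious survivor could be enough, so we need to size the losses. If washing, retention on discarded cells and partial transfer together leave roughly one particle in a thousand to ten thousand per round, three rounds remove roughly nine to twelve logs. Even an inoculum of ten billion genomes would fall to about ten or fewer, and only a small fraction of genomes represent infectious units. Rebound would need much poorer removal or an exceptional starting load. We also test for it directly, because growing the working batches gives any survivor permissive cells in which to amplify before the next PCR.

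With the washes repeated at every passage, we expect both samples to be Zika positive and negative for the 324 bp fragment at passage three, and the working batches should read the same. The plasmid control should give its band, while mocks and no-template controls stay negative. The negative C6/36 batches will be our strongest evidence of clearance.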